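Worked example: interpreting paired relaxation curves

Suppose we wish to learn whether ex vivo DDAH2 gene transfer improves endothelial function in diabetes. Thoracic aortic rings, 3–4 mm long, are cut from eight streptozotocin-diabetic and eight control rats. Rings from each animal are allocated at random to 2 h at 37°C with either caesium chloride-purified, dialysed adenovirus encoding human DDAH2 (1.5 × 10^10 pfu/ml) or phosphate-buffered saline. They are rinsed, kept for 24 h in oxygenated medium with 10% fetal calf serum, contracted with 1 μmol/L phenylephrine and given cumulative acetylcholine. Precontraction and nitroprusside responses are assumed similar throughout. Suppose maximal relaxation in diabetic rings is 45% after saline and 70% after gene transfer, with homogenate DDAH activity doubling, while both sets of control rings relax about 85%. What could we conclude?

Saline differs from the treatment in lacking both the gene and the virus, so the main question is whether adenoviral exposure alone could produce this pattern. The titre is high enough to activate endothelium, and inflammatory signalling can induce nitric oxide synthase and alter native DDAH activity. The doubled activity therefore supports transgene expression without proving it.

To explain the result, however, the vector would have to add 25 percentage points of acetylcholine relaxation. Vector injury and inflammation generally impair that response. Inducible nitric oxide synthase releases nitric oxide continuously, so substantial induction should weaken phenylephrine contraction, whereas your precontractions are similar. Healthy rings also stay at 85%, which argues against appreciable toxicity, although they have little room to reveal a benefit. Purification and dialysis make active contaminants less likely too. A nonspecific rescue of this size is possible but improbable.

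The location of the extra enzyme is less certain. Immersion exposes the adventitia and cut edges as well as the endothelium, so doubling in a homogenate need not mean doubling in endothelial cells. That limits the mechanistic detail but leaves the functional reading intact, because improved acetylcholine responses with unchanged nitroprusside responses point to better endothelium-dependent signalling.

We could conclude that the treatment partly restores endothelium-dependent relaxation in diabetic aorta ex vivo, recovering 25 points of a 40-point deficit, or about 60%, with no evident effect on healthy rings. Increased DDAH2 activity is the likeliest cause, plausibly through clearance of the nitric oxide synthase inhibitor ADMA, although neither ADMA nor nitric oxide was measured. A particle-matched empty or reporter vector is needed to make the attribution to DDAH2 firm, and I would expect those diabetic rings to relax by about 45% or slightly less.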